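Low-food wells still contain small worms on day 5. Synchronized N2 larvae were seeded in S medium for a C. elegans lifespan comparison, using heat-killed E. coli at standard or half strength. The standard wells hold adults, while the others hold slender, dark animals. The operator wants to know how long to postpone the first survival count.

Waiting is unlikely to help, because these are probably arrested dauer larvae. Confirm this by checking that a sample survives 1 percent SDS. Heat-killed food can support normal growth yet fail at half strength, whereas live food may withstand dilution of thirtyfold or so.

Restart with every larva on standard food, then wash and assign rations at young adulthood. Do not score the occasional escaper, since that biases the cohort. The threshold is poorly documented, so restrict from L1 only after a pilot with your batch shows nearly all larvae maturing.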